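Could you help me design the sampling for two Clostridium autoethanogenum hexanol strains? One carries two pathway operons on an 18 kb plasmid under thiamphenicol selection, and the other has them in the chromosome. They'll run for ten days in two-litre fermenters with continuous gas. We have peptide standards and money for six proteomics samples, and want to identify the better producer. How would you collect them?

With triplicates, you get one look at each strain during a long run, so a lot rests on when you look. Habit favours mid-exponential phase because it's reproducible, but a comparison made before the candidates have separated will reproducibly report a tie.

For your pair, that could flatter the plasmid. In the closely related C. ljungdahlii, plasmid expression can wane despite selection while the chromosomal copy's climbs, turning an early match into a roughly twofold gap by stationary phase. You could dismiss integration as no improvement. We don't know why the decline happens, and the data are limited, but that late change may be what marks out the better producer.

So harvest as each strain enters stationary phase, before density falls. Find that point from pilot curves of density, pH and products, and keep the gas on. Match the pH regime, and antibiotic exposure too if both strains are resistant. Take 15–50 mL from each culture, chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellets at −80 °C. Sum the enzymes by operon and overall, and let final hexanol titers overrule that ranking if they disagree.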